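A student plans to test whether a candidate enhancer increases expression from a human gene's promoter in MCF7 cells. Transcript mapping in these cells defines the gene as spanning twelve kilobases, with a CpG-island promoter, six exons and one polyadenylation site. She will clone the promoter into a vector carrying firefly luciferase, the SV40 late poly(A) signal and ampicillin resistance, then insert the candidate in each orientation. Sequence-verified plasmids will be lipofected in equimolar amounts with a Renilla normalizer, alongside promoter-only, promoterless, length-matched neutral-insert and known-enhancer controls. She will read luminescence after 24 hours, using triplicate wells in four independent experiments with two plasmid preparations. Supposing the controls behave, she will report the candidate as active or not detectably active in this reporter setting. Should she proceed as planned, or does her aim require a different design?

Luminescence is an indirect measure of promoter activity, so the question is whether the candidate could change the signal by a route that the neutral insert would not reveal. One possibility is that it starts transcripts of its own, as many enhancers do. However, those transcripts tend to be short and unstable, and any starting upstream would have to cross the cloned promoter, acquiring a long, GC-rich leader that translates poorly. Testing both orientations offers further, though incomplete, protection.

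The bacterial replication origin can also initiate transcription and respond to enhancers. This matters most when a weak minimal promoter contributes little of the total signal. Here the construct carries a CpG-island promoter from a gene transcribed in MCF7 cells, and comparing promoter-only with promoterless plasmids will show whether it dominates basal output.

Altered RNA processing is another possibility, but nothing described places the candidate inside the luciferase transcript, and the SV40 late signal provides efficient termination. The native gene's length, exons and polyadenylation site do not enter the measurement. A strong enhancer might depress Renilla expression through competition and inflate the ratio, but this would be visible in the raw readings she already collects. Equimolar dosing, the length-matched insert and two preparations address plasmid size and quality.

Finally, a real enhancer could appear silent because it needs native chromatin or a hormonal stimulus, while an active fragment might never contact this promoter in the genome. Either would undermine a claim about the endogenous gene. Her claim is restricted to detectable activity in this reporter setting, however, and the known enhancer will establish that the promoter has room to respond at 24 hours.

She should proceed as planned. The remaining risk of a misleading call appears low, and none of these mechanisms is likely enough to justify a different design. Provided the controls behave, she can be fairly confident in reporting the candidate as active or not detectably active under these conditions.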